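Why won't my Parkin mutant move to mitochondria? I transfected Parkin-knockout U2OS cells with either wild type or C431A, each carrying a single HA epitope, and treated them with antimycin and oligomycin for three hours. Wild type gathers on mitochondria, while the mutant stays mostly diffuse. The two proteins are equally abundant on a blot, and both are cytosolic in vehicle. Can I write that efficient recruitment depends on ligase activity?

Dismissing this as a failed experiment would throw away a sound result. Yes, you can write that. Inactive Parkin does accumulate when fused to a self-associating tag such as GST or Ash, probably because each molecule docked on phospho-ubiquitin brings others with it. Your HA epitope does not self-associate, so the usual reading holds: C431A cannot deposit the ubiquitin that PINK1 turns into additional docking sites. Keep your constructs, score over 100 cells per condition in each of three experiments, and report the fraction showing translocation alongside the vehicle controls.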